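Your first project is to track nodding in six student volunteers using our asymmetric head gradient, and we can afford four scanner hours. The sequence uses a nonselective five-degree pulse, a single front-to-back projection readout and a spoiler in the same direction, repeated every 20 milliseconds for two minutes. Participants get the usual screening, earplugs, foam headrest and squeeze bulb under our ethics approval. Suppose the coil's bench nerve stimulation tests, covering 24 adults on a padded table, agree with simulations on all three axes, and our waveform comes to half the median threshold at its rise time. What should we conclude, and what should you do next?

Half the median threshold sounds comfortable, but I am scanning individuals. If thresholds vary by about 20 percent between people, we sit two and a half standard deviations below the middle, giving roughly a one percent chance per volunteer of feeling anything. That tail is uncertain with only 24 adults tested, but the likely consequence is a faint tingle, with pain requiring a good deal more. Nodding will move the face a centimetre or two from the bench posture, which I doubt could use up a factor of two. A foam headrest should behave much like table padding.

The repetition gives me more pause. A readout and spoiler of the same polarity every 20 milliseconds produce a 50 Hz field component, and the retina responds at such frequencies to fields that peripheral nerves ignore. The bench tests would not necessarily cover that. However, millimetre resolution and ordinary spoiling need a net gradient area of only about 60 mT/m times milliseconds, averaging 3 mT/m over the repetition. With the eyes an effective 10 to 20 centimetres from the field null, allowing for the asymmetric design, I get around one millitesla at 50 Hz. Visible flicker needs something nearer ten, so it seems unlikely.

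Heating from five-degree pulses should be negligible, and the usual earplugs address the noise. The measurement also looks adequate. One degree of nodding about a pivot several centimetres below the head's centre shifts the projection by about a millimetre, and fifty samples a second easily follow that motion. Signal from the stationary neck may dilute the shift, but should not hide it.

I conclude that stimulation is unlikely and the existing protections are proportionate. I will run the sequence as written, booking the six volunteers into half-hour slots and leaving the fourth hour for setup and repeats.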